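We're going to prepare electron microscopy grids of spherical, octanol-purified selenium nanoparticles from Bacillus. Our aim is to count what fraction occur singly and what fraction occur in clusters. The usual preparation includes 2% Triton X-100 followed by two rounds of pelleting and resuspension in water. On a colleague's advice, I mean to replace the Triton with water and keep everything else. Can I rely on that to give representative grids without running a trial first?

No. Leaving out Triton might not prevent clumping, as you can see by following how a cluster reaches the grid.

Your result is the number of particles in clusters divided by all particles counted. That numerator includes particles clustered at the start, plus any brought together during washing or drying. It represents the starting suspension only if preparation changes little.

Washing can change it. Mild Triton takes off less of the natural cap than boiling 10% SDS, yet can create more aggregates. SDS is no assured substitute, since results differ between labs. Even with the same strain, diameter may hold or climb stepwise with cap loss, and nobody knows why.

Triton might damage a stabilizing inner layer. Alternatively, repeated pelleting might clump particles unless leftover SDS protects them. Neither explanation is established, and your change addresses only the first. The trial must therefore separate detergent from handling:

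1. Divide one batch into four and leave one portion untreated.
2. Give the others water alone, 2% Triton at 27°C for 20 minutes, or 10% SDS at 100°C for 30 minutes. Pellet and rinse these three identically.
3. Measure diameter, polydispersity and zeta potential by light scattering in water, where drying plays no part.
4. Image several fields from each portion, since singles and clusters can coexist.
5. Assess the cap separately. Spin aliquots at 16,000 g for 20 minutes and resuspend in water. Using 0.3–0.6 mg per sample, assay carbohydrate with phenol-sulfuric acid, protein by Coomassie staining on paper, and extracted lipid with sulfo-phospho-vanillin. Express each per milligram of dry particles.

The difference between water-only and untreated portions shows what handling does. If the water-only particles grow, first try adjusting the spin and resuspension, then measure again. Any further worsening with a detergent is a reason to adjust or omit that treatment. Make your counting grids with the preparation that stays closest to the untreated suspension.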